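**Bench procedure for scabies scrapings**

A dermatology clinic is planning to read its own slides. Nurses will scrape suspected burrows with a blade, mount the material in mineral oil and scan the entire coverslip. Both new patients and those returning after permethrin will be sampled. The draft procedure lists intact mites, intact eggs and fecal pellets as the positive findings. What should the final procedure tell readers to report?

Define fragments before anyone reads a slide, and accept them as positive. About a third of scrapings with scabies material contain pieces but no intact mite or egg. Whether or not cutting and hatching account for them, the draft scores these slides negative unless they also hold pellets.

Record five findings separately: mites, with mouthparts and most of the body in one field; eggs, with complete shells; mite fragments, meaning mouthparts, legs, body pieces, bristles or spines; eggshell fragments, meaning joined or single halves, slivers or scraps; and pellets, in piles only. Refer slivers and scraps to a second reader, as they resemble artefacts. Report positivity with and without fragments, listing treated patients apart, since pieces alone do not prove that mites are alive.

The extra categories may or may not improve on what the nurses would call unaided. Have consecutive slides, negatives included, reread blind until 30 to 50 routine positives are covered. Retain the categories if two readers agree on fragments in routine negatives, and otherwise retain the routine reading.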